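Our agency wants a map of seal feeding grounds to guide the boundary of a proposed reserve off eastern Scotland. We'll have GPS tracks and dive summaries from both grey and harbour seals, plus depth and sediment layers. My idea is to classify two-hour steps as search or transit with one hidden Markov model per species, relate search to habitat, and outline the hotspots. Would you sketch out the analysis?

The main thing to learn is whether your boundary moves when you allow a second search state. With only one, some slow, tortuous movement is labelled transit and would be missing from your map. Adding another gives roughly a tenth more search in grey seals and a sixth more in harbour seals. Individual increases go from negligible to over 40%, so scaling the map up won't repair it.

1. Regularise the tracks to two hours. Preassign intervals with under 44.4% diving as non-diving. Preassign those lacking dive summaries, or within position gaps over six hours, as unknown.
2. For each species, fit pooled models with two and three movement states in momentuHMM. Specify gamma steps and zero-mean wrapped Cauchy turns, take the best of 25 random starts, and obtain Viterbi labels.
3. Rank the three states by rising step length and directional persistence as focused search, broad search and transit.
4. Review BIC, distributions and tracks, watching for strong overlap in the two-state step lengths and a faster, straighter transit class in the three-state fit.
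5. Compare every seal's search share across fits, plot the intervals that switch, and draw the hotspots both ways.
6. Stay with two states if the recommended boundary holds. If it moves and the switched stretches are slow and winding, adopt three. If it moves and they look unlike search, or can't be inspected, carry both versions forward.
7. For habitat, remove trips shorter than eight hours, which may be waits for tidal haulouts. Fit a logistic additive mixed model of search against transit, with a random intercept per seal. With three states, fit another of focused against broad search, then calculate P(focused) = P(search) × P(focused | search).

Tracks alone don't confirm feeding. Title the maps "putative foraging areas" and, wherever you use three states, give the planners focused and broad search as separate layers.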